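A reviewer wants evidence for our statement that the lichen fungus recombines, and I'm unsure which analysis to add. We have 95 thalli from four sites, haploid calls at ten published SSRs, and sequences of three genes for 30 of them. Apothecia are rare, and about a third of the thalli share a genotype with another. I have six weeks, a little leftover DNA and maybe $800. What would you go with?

I'd add a clone-corrected test of multilocus linkage disequilibrium on the SSRs, backed by a recombination test on the sequences. Both use data you already have and should take about a week.

1. Confirm from the source paper that the SSRs are fungus-specific, since algal loci could mimic recombination. Check that they're separate loci too, since published markers can overlap and be inherited together, mimicking clonality. If there's an assembly for your fungus, map the primers and keep the best-scoring marker of any overlapping or adjacent pair. Otherwise, run poppr's pair.ia on provisionally clone-corrected data. A pair that stands out only suggests linkage, so report results with and without one member.

2. In poppr, plot a genotype accumulation curve for the retained markers and calculate psex to check that the repeated genotypes are really clones.

3. Calculate rbarD with 999 permutations, with and without clone correction. Do this within sites, because pooling differentiated populations creates disequilibrium. A value that falls to near zero after correction supports recombination alongside clonal spread. With perhaps 20 genotypes per site, power is modest, so show the estimates against their null distributions. A significant value would still be compatible with occasional sex.

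4. Run the PHI test in SplitsTree on each gene and on the concatenated alignment, and four-gamete tests in DnaSP. This matters because a significant PHI test is positive evidence, whereas a nonsignificant rbarD only fails to reject random mating. Well-supported conflicts among the three gene trees strengthen the case. Check the chromatograms at the decisive sites, and make sure you aren't pooling cryptic species.

If the genes have too few informative sites, compare the proportion of compatible SSR locus pairs with randomised data, bearing in mind that size homoplasy also creates incompatibility.

I'd spend the money only if those results are ambiguous and mating-type primers already exist for your species or a close relative. Finding both types at similar frequencies within sites would support the opportunity for outcrossing, but developing primers could easily use up your six weeks and your DNA.

If the tests agree, write that the populations show evidence of recombination alongside clonal reproduction. They can't establish how recent or frequent it is, and rare apothecia are no contradiction, since a little sex is enough to erode disequilibrium.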